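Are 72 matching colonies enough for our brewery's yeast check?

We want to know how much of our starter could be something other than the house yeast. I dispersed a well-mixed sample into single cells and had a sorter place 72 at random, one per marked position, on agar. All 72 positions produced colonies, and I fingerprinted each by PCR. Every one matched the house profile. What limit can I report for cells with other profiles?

Most people would reach for the binomial limit, 1 − 0.05^(1/n), and here that is right. It fails to describe a sample when some types are less likely to end up as pickable colonies, as can happen on a streak plate with spreading or confluent growth. Your cells were chosen before they grew, and every one was typed, so nothing was lost along the way. With n = 72, report that other profiles make up less than about 4.1% of the starter's cells, with 95% confidence.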